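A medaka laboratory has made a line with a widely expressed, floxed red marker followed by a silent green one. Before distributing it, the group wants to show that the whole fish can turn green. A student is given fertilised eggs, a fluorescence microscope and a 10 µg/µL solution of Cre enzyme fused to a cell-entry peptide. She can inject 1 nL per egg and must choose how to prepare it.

Most people would first try 50–100 pg, as they would with mRNA.

Question 1. Why is that a poor test of the line?

Answer. A good line could look broken. In zebrafish, so little TAT-Cre protein causes no visible switching, probably because the enzyme is not renewed by translation. Even 0.5 ng leaves most animals mosaic.

Question 2. Where should she start?

Answer. She should start at 1 ng, which leaves about two thirds of zebrafish carriers healthy and wholly converted. Dividing 1 ng by 1 nL gives 1 µg/µL, so she dilutes tenfold in ultrapure water on ice that morning. She injects into the single cell, since protein around the embryo is ineffective in zebrafish.

Question 3. How will she know whether this suits medaka?

Answer. The dose is not established for this species, so she should compare 0.5, 1, 2 and 5 ng with mock-injected and uninjected siblings. She then chooses the dose giving the largest share of healthy, evenly green fish without red. Healthy mosaics call for more protein, and excess deaths call for less.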